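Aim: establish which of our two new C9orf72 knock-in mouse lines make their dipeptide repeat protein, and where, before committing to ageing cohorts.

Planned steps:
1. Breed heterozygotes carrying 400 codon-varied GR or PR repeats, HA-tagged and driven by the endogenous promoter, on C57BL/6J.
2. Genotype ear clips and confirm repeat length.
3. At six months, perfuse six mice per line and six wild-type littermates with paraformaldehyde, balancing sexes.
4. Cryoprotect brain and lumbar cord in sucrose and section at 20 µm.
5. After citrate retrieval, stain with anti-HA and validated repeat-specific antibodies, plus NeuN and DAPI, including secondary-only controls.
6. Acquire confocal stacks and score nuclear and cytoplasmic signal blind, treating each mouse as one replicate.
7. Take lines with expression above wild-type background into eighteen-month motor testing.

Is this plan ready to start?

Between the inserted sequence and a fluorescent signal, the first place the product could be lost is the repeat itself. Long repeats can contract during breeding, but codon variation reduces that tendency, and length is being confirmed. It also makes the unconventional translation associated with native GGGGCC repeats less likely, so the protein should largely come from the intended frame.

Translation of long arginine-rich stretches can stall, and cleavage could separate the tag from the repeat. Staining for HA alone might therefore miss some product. Repeat-specific antibodies avoid dependence on the tag, but does validation guarantee that they will see this protein in fixed sections? That depends on its form and abundance, and principles cannot settle it. It has been observed experimentally that long polyPR made from the endogenous promoter can escape both tag and repeat staining while remaining detectable in denatured lysate. Matching polyGR stains clearly, as can short, overexpressed polyPR and patient inclusions, so success on those offers little reassurance. The evidence is narrow and the cause unknown, but 400 PR repeats at the endogenous locus are exactly the conditions at risk. An expressing line could look wild type and be dropped.

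The plan needs unfixed brain and cord from about three additional mice per line and three wild types. These should be sonicated in RIPA buffer with 2% SDS and tested by a sensitive sandwich immunoassay for each repeat, which needs no tag. Any line above wild-type background in lysate should enter the ageing study, with its localization reported as unknown if sections are blank.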